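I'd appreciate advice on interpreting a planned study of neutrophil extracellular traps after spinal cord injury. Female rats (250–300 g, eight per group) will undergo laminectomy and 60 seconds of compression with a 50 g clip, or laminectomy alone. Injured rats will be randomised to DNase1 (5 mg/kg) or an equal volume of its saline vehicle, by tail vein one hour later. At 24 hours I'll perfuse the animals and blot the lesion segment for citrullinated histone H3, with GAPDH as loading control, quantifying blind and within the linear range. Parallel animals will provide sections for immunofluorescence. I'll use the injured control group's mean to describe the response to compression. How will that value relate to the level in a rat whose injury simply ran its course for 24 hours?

For the injured control mean to misrepresent an untreated injury, something done to those rats would have to change citrullinated H3 without showing in the controls. The saline injection is one candidate, since no injured group goes without it. However, a small isotonic bolus, roughly a millilitre or less against about 18 mL of blood, redistributes quickly and has no specific action on histone citrullination. It and the brief restraint would have to alter neutrophil recruitment or activation appreciably 23 hours later, which is implausible beside the effects of surgery and cord compression.

Perfusion is another candidate, because it could wash away signal while GAPDH remained even. It mainly removes circulating cells and soluble material, however, leaving infiltrated neutrophils and tissue-bound traps in place. Those are the intended measurement, and an uninjected rat's cord would be collected in the same way.

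The saline group's mean should therefore closely match the level in a rat whose injury simply ran its course for 24 hours, within ordinary animal variation. It can be used as planned, with its expected elevation over laminectomy alone describing the response to compression.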